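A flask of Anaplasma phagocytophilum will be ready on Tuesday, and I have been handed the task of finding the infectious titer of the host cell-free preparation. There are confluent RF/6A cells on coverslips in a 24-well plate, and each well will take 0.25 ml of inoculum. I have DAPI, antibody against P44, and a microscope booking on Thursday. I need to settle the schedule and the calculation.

One vacuole means one infectious unit only while none has emptied. Release starts around 18 h, removing the original vacuoles and seeding new ones. If I simply left the plate for 26 h, I could get about a quarter of the proper count. The essential appointment is therefore at 16 h, when chloramphenicol can stop the protein synthesis that release requires.

On Tuesday at 4 p.m., I will inoculate duplicate twofold dilutions immediately after harvest, since free bacteria lose infectivity quickly. I will spin for 3 min at 1,000 × g, incubate for an hour, wash twice, and add antibiotic-free medium.

On Wednesday at 8 a.m., I will bring every well to 105 µM chloramphenicol. It stays until 4 p.m., when I fix for 10 min in ice-cold methanol.

I will average double-positive vacuoles over four 40× fields, using wells below 50 per field. Infectious units/ml equals that mean × (well area ÷ field area) × fold dilution ÷ 0.25.

The schedule is established for just one strain, so I will watch for clusters of single-bacterium vacuoles, which would suggest I treated too late.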